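Every established strain has peculiarities unrelated to the reason it was chosen. Unless they are looked for, their effects are assigned to whatever the investigator changed.

An inbred fruit fly stock, for example, may lose many embryos at the very start of development. A mutant that loses a similar number later then appears to have no defect, when that parental stock is the only comparison.

The HepG2 cancer line, for its part, barely transcribes the chromatin enzyme NSD1. Silencing the gene there probably produces little but noise, which invites the conclusion that other enzymes compensate. Both errors come from presuming that the starting material is normal.

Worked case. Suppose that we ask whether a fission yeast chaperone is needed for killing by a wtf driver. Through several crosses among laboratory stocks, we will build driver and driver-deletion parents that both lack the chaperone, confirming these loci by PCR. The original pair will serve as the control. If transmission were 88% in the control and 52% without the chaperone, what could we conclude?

The comparison treats separately derived strains as differing at just one gene. Whatever else they picked up will be scored as that gene's effect. As with the flies, one number has two possible sources: the poison may have failed, or the spores may have been protected. As with HepG2, the explanation may lie in the stock, though here through a gained function. We could wrongly declare the chaperone essential for killing.

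Common descent does not keep wtf genes identical. Gene conversion in an ordinary cross can make a paralog into an antidote, and if both parents inherit it, drive can vanish. Before concluding anything, sequence the driver's nearest paralogs in all four parents, giving priority to antidote-only genes. Look especially for driver sequence in the last exon and for altered repeat counts. Replace any suspect parent with a verified one, or delete the suspect locus on both sides, and repeat the comparison.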